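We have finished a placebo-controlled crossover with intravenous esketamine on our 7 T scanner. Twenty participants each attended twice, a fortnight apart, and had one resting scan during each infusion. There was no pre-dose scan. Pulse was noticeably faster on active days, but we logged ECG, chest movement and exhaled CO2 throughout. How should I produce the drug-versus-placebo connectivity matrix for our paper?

The faster pulse on active days is what catches my eye. Your conditions probably differ in their artefacts, and spatially structured ones can survive regression of good recordings and pass for coupling. Crossing over cannot balance something that accompanies the drug. With ketamine, mostly increased connectivity can become mostly decreased once independent component analysis (ICA) noise is removed, so check for that here.

Run spatial ICA on every scan and review the noise labels for both visits, especially if your classifier was trained at 3 T. Build four models, each containing 24 motion terms: tissue signals, physiological terms, ICA noise, and ICA noise plus physiology. Make the last primary, since ICA misses global noise. Apply the same 0.01 Hz high-pass to data and regressors.

Next, pad the tissue model with Fourier phase-randomised versions of the ICA and physiological regressors, each correlating with its source below 0.1 in magnitude. Should this mimic ICA, suspect nonspecific signal loss.

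For each model, test atanh(r_drug) − atanh(r_placebo), controlling the false discovery rate. Publish the matrices together, calling shared changes robust and the others pipeline-dependent. None is ground truth.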